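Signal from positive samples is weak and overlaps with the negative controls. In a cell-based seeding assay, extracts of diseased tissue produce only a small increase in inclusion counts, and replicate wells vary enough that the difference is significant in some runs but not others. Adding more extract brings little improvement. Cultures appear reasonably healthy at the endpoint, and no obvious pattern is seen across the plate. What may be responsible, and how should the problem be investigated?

The likeliest cause is inefficient seed delivery, since a plateau in healthy cells suggests that uptake or the transfection reagent is limiting. First, run a dilution series of known active fibrils, alone and spiked into negative extract, beside your positive extract. Then work through these possibilities:

1. If fibrils alone are weak, suspect delivery or the cells. Titrate Lipofectamine 2000 from 0.25 to 1 microlitre per well of a 96-well plate, and try an early-passage vial.
2. If the spiked fibrils lose activity, the extract is interfering. Dilute it, or enrich seeds by sarkosyl extraction and wash the pellet well.
3. If both fibril series work, your seeds may be lost or clumped. Sonicate consistently, clarify gently, and test the discarded pellet.
4. If enriched, aggregate-rich material still fails, the reporter may suit that conformation poorly or need longer. Even a sequence-matched reporter can fail, possibly because aggregation lags behind cell division. Extend to five to seven days and try another isoform or construct, comparing each with its own negative-tissue background. For mouse-passaged E46K synuclein fibrils, use a full-length E46K reporter that also carries the faster-aggregating A53T, though this may not help with other seeds.

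Also inspect the negative images, because spontaneous inclusions or autofluorescent debris can mask a real response. Extract added to untagged parental cells will reveal the debris. To reduce scatter, use master mixes, normalise to cell number and count enough cells to capture about 100 inclusions per positive well.

If the groups still overlap, switch to FRET flow cytometry, where your reporter allows it, or to a seed amplification assay.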